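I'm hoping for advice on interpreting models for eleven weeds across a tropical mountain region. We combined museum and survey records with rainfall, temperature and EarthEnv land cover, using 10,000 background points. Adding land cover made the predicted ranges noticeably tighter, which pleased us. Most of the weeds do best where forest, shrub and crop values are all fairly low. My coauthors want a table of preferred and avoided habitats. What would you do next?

The customary approach is to treat each score as percentage cover and translate falling curves into avoidance. Its flaw is that EarthEnv also records agreement among several maps. When they conflict, no class scores highly, and a weed growing there appears to avoid nearly everything. I would proceed as follows.

1. Build a grid of species against important classes, marking each response as rising or falling. Be wary when very different classes all fall and none rises.

2. Calculate certainty for every pixel as C = max(p1, ..., pK), where the p values are class scores. Omit open water, but keep land classes that never entered your models.

3. Display C alongside each suitability map, and compare its distribution at weed records with that at your background points. This comparison matters most. No established threshold defines low C, so judge it relative to the background. Inspect steep and persistently cloudy areas closely, because source maps are often worse there.

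4. For weeds whose suitable sites have low C, leave preference and avoidance out of the table. You could write, "The most suitable sites had uncertain land cover, which could indicate mixed habitat, vegetation outside the class definitions or mapping error." A weed found in high-C pixels with a rising response to a plausible class is less of a worry.

5. To distinguish those possibilities, consult field plots or independent imagery of higher resolution. A diversity index derived from EarthEnv will not help, since conflict among maps inflates it too.

6. Fit a climate-only version and another that swaps land cover for productivity or canopy structure. Compare suitable area and spatial overlap along with AUC. Tighter ranges need not be truer, and similar AUC values can hide different maps. Productivity may add little, possibly because it is partly derived from climate.

The size of this bias has not been established on the ground, and some weeds may truly favour edges. Step 5 is how you find out for yours.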